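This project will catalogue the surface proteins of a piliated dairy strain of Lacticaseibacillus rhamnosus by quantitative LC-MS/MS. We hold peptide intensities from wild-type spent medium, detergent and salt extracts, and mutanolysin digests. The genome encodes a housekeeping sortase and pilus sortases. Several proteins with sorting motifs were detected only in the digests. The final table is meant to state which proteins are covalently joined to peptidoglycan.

Labelling every digest-only protein as covalent would risk counting tightly bound and trapped proteins as anchored. These can escape both extractions and be freed by wall digestion with no sortase involved. Ordinary peptide intensities, like blot bands, locate a protein without identifying its attachment. The frequency of this error is unknown, so each candidate will be judged against a mutant.

1. We will process the wild type alongside a strain lacking all sortases, because a housekeeping deletion alone leaves pilus sortases available. Sorting-motif mutants may substitute for individual candidates. Target deletions will verify signal specificity for priority proteins.

2. After saving the medium, we will give separate cell aliquots 0.5% SDS at 25 °C for 90 minutes, 1 M LiCl at 42 °C for one hour, buffer only, or mutanolysin in 0.5 M sucrose with protease inhibitors. Both extractants are needed because they remove different proteins. Samples will be cleared of detergent and salt before analysis.

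3. Inputs will be matched by optical density multiplied by culture volume. Each wash must recover a known non-covalently bound protein before its negative results are accepted.

4. The primary analysis will compare strains in every fraction. A protein that shifts into the mutant's medium or washes will be listed as showing sortase-dependent anchoring, or motif-dependent anchoring for a motif mutant. Substantial residual intensity in the digest will not overturn that call.

5. Proteins confined to the digest in both strains will be listed as unresolved. We will test whether they remain with purified walls boiled in SDS, or search specifically for their peptidoglycan-linked peptides.

6. Resistant proteins with only wild-type data will be entered as tightly associated, with either kind of attachment possible. Material removed from intact cells by a mild wash will be entered as not covalently wall-bound. The label "bond demonstrated" will require chemical identification of the linkage.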